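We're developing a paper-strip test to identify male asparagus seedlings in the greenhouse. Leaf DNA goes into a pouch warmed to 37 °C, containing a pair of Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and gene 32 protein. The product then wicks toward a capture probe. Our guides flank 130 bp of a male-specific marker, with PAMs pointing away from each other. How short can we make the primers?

Let the 3′ overhang set the length. After the nicking tail and roughly 16 flap-matching bases, add inward flanking bases until those alone have a predicted melting temperature above 50 °C. Budget 15–25 for this.

Your strip changes only the readout. Inside the pouch, bound Cas9 apparently still ends each initial copy at its border, leaving only the other primer's overhang a partner, and gene 32 protein weakens that pairing. A stronger flap match cannot compensate, so whole-primer values will flatter short designs. Compare a few lengths on known males, since this threshold is empirical.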